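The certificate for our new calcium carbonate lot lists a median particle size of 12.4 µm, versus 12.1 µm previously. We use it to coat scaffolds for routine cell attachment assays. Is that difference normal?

Yes, that is normal. A shift of 0.3 µm is about 2.5%, which is within ordinary lot-to-lot variation and comparable to the repeatability of laser diffraction sizing. I wouldn't expect it to have a detectable effect on your coating or on cell attachment.

Provided it is the same grade and the rest of the certificate meets specification, use it with your existing protocol. Just record the lot number and the date you switched, and run your usual controls.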